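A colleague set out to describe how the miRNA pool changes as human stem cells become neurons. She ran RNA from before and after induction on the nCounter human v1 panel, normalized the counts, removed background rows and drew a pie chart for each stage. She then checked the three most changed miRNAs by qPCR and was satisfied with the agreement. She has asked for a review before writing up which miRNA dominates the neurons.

Every share depends on the total, so one undetected, abundant miRNA inflates all the slices. Her checks covered only detected species. Limited evidence shows that this kit can miss miR-124, which may dominate her neurons.

She should measure it by qPCR in the same RNA, alongside at least two anchor miRNAs that both platforms quantify well. For each sample, each anchor gives an estimate: anchor counts × 2^(anchor Cq − miR-124 Cq). If miR-124 was abundant but missed, she should insert the average, marked as approximate and qPCR-derived, and redraw both pies from the new totals.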